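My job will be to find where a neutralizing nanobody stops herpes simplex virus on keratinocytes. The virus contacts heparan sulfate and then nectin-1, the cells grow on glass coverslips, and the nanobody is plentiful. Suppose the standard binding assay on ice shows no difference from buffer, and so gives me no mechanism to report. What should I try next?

I would be tempted to move on to fusion. But my count might reflect only the least demanding part of a sequence, under conditions that prevent its completion. A reading like that can stay healthy however badly the later parts fail. Algae stored in darkness can keep a respectable fluorescence ratio with no measurable photosynthetic electron transport, because the ratio never tests sustained work under light.

My cold-bound particles could be equally flattering, held by heparan sulfate whether or not they could grip a receptor. I would then blame later steps for the whole effect.

Normal binding on ice does not establish normal attachment. With cytomegalovirus, an inhibitor that does nothing in the cold can halve the particles cells keep at 37°C. The reason is unproven, and for my virus this is only a suspicion.

To check, I will borrow the cytomegalovirus timings: 20 minutes of binding at 37°C, then 100 minutes in fresh medium with the same treatment, using an inactive nanobody as control. I will count surface and internal particles together, and label capsid and envelope separately to score penetration. Fewer particles would suggest weakened attachment, provided early samples show no extra degradation. Normal counts with a smaller penetrated fraction would justify turning to fusion.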